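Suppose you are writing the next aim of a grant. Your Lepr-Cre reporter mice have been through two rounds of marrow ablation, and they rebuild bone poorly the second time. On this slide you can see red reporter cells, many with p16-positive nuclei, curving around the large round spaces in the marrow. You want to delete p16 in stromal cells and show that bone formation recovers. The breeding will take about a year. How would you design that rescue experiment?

Those round spaces are what a bone histologist would notice. They are probably fat cells, and the red curves may be their own cytoplasm. Stroma that turns into fat stays red, and after repeated injury much of the p16 can sit there. Your year of breeding assumes that it sits in stroma.

So first add perilipin and LepR antibodies, and focus through a z-stack to see whose nucleus is positive. Make three columns for your red cells: adipocytes, LepR-positive stroma lacking perilipin, and the rest. In each mouse, count total and positive cells per marrow area. Which column holds most positives? Which has grown against controls of the same sex? Above all, has positive divided by total risen within stroma? If it hasn't, this slide gives you no reason to make that knockout.

Don't jump to blaming the fat, either. The evidence here is narrow and doesn't show that adipocytes block repair. Stroma can also fail without expressing p16, so test its colony formation and osteogenesis before choosing your rescue.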